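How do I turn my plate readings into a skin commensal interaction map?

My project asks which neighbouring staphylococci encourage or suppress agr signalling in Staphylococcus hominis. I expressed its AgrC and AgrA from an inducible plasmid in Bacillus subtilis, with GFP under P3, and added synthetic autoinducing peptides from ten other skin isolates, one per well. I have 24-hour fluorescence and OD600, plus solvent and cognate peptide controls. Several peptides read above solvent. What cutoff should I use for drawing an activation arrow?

Test every peptide together with the cognate one before drawing arrows, especially those that read above solvent. No cutoff on your present plate can separate native activators from inhibitors, because some inhibitors activate AgrC in B. subtilis. S. aureus AIP-III blocks AgrC-I at home but yields around 70% of the cognate response in this host. Natural peptides like yours are plausible candidates for the same reversal.

1. Establish your range. Measure F, blank-corrected fluorescence divided by OD600, in uninduced cells, induced cells with solvent, and induced cells with saturating cognate peptide. Basal AgrA activity can cut the window to about twofold. If background is high, examine an AgrA-only strain and titrate the inducer, rechecking growth and inhibitor responses.
2. Add any known inhibitors of your receptor alone, including noncognate natural peptides, to see whether they light up the reporter.
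3. Score each candidate alone as (F_peptide − F_solvent)/(F_cognate − F_solvent). Retain negative scores, which may reflect inverse agonism, and treat positive ones as provisional.
4. Run the competition, comparing each mixture with cognate peptide alone. Try 1 µM candidate against 200 nM cognate, although these doses suit S. epidermidis and need piloting for yours. A peptide that increases F alone but decreases it in the mixture is a partial agonist in Bacillus and may suppress agr in S. hominis.
5. Compare strengths with full dose–response curves, since one high dose can make quite different agonists look alike.
6. Verify each arrow that matters in an S. hominis reporter. Moving the entire agr operon into Bacillus will not do, as native inhibition can be missed there too.

Most peptides should keep their direction, but the evidence covers few peptides and receptors, and the cause of reversal is unproven. Step 6 tells you whether your receptor is affected. Where the hosts disagree, draw the S. hominis result.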